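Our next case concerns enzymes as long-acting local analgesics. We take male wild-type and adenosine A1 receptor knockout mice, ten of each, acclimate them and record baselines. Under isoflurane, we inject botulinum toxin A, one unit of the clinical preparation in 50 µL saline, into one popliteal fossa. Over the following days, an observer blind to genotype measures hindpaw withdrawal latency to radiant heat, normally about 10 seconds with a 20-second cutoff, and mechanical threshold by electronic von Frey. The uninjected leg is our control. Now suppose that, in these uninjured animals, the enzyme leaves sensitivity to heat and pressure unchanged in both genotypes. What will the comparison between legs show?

Let's start with what we actually measure. Both tests end when a paw moves, so each needs the mouse to feel the stimulus and then contract its leg muscles. We have assumed that sensation is unchanged, which leaves movement.

Botulinum toxin A cleaves SNAP-25 and blocks acetylcholine release at neuromuscular junctions. We have put it behind the knee, beside the hamstrings and calf muscles, in a volume large enough to spread through them. Could the weakness be too slight to matter? That is unlikely, because one unit is a very large dose for a mouse, and a fraction of it visibly weakens a leg. We should expect marked paralysis within a day or two, possibly with systemic illness. Neither the opposite leg nor blinding to genotype separates this from analgesia.

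So the injected leg will show longer heat latencies, perhaps reaching the 20-second cutoff, and higher apparent mechanical thresholds, if the limp paw can be tested at all. This will last days to weeks in both genotypes, mimicking long-acting, A1-independent analgesia. Before claiming pain relief, we would need a dose that spares toe spread and grip, and a readout independent of that leg's muscles, such as sensory nerve recording.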